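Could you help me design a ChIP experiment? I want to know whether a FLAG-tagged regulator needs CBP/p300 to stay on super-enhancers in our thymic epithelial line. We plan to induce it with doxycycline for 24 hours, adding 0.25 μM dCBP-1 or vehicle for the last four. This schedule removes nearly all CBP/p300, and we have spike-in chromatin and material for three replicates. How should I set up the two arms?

Most people would worry about incomplete degradation, but your schedule takes care of that. I would look instead at the fact that the cells you drug must also manufacture the thing you detect. Whenever a treatment reaches the machinery that produces a signal, altered production can pass for a change in the process under study, or cancel one. Gut organoids from microbially colonised animals, for instance, can glow brighter with a dye as though they pumped less out, possibly because they make more of the enzymes that light it up.

Your signal depends on both the supply of tagged protein and how well it binds. More supply could offset poorer binding, and you would wrongly call CBP/p300 dispensable.

Surprisingly, even a few hours of CBP/p300 degradation can raise expression of a doxycycline-inducible transgene. The evidence comes from one line, and the masking is inferred, so measure it in yours. Run your exact schedule and quantify nuclear FLAG protein in both arms by immunoblot. If levels differ, titrate doxycycline in the degrader arm until it matches vehicle, ideally near physiological expression. Spike-ins won't make this correction. Then perform ChIP at those separate doses, confirming equal protein and CBP/p300 loss in the same batch.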